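Can a score worsen while the thing it stands for improves? After spinal injury, mice without alpha-synuclein can retain extra nerve fibres yet walk poorly. Walking also needs dopamine to drive those circuits, and that drive is probably weak.

A score can also flatter. A drug that hinders DNA repair can make a repair reporter fluoresce without the usual deliberate cut, possibly by breaking it, and so appear harmless to repair. Either way, the manipulation acts on the scoring system.

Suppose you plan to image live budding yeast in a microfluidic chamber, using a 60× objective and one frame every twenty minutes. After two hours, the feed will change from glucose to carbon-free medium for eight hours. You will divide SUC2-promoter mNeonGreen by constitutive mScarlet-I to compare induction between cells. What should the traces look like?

The feed change, like the gene deletion or drug, may alter the score independently of its subject, with brightness as the score and promoter activity as the subject. Glucose removal drives some yeast cells strongly acidic. In flow cytometry, mNeonGreen then dims, probably by quenching, whereas mScarlet-I is spared despite a similar quoted pKa. Suspect the same in a chamber: some traces may sink, falsely suggesting that those cells have silenced SUC2.

On a cytometer, the remedy is a red reporter divided by forward scatter. A microscope has no such channel, so its substitute for size needs validating.

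1. Put mScarlet-I behind the promoter and confirm induction with a known stimulus.
2. Divide total red fluorescence by estimated volume in single, unbudded cells.
3. Switch constitutive controls for both colours identically. Red per volume should stay unimodal even if green splits.
4. Cross-check flask cultures at four and eight hours by cytometry, dividing red height by forward-scatter height.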